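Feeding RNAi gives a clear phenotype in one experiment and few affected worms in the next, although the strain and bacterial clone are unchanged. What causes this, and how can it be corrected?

The usual cause is inconsistent induction of dsRNA, most often from aging IPTG plates or tired bacteria. Use plates with 1 mM IPTG and 25 µg/ml carbenicillin, stored dark at 4°C for no more than two to four weeks. Restreak the frozen clone on ampicillin and tetracycline, grow it for 8 to 16 hours with ampicillin alone, and let seeded lawns induce overnight at room temperature.

Worm stage and temperature come next, so use synchronized, unstarved animals at a fixed temperature. Carry over as little OP50 as possible, and discard contaminated plates.

Include unc-22 RNAi every time. Weak twitching points to the plates or shared conditions, while strong twitching points to your culture or timing, or to a clone that barely clears the knockdown threshold for its phenotype. If mixing it 2:1 with empty vector nearly abolishes the phenotype, small dose changes may explain the swings. If the target remains borderline, try a sensitized rrf-3 or eri-1 strain.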